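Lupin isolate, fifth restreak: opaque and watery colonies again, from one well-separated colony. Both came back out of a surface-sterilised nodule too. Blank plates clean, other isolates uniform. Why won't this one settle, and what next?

Treat it as a suspected mixture. Two organisms can stay together through repeated streaking, probably because even a well-separated colony can start from a clump. Recovering both from a nodule doesn't settle it, because nodules can house two strains or a passenger. The other serious possibility is one strain switching colony form, usually through a change in exopolysaccharide production. Bradyrhizobia, the usual lupin symbionts, can do this, and more restreaking won't tell you which you have.

I'd do the following:

- Freeze the culture as it stands, and each form separately, in 20% glycerol.
- Vortex a young colony of each form in buffer with sodium deoxycholate at maximum speed for five minutes. The best concentration is uncertain, so try a dilute series beside a detergent-free control and use one that both forms survive, since killing one would mimic purification. Glass beads in 0.05% Tween 80 may serve as a fallback.
- Check under the microscope for single cells, and spread dilutions on yeast mannitol agar. Keep the plates at 28°C for two weeks and compare colonies of equal age and spacing, since both affect appearance. Replate several of each form to see whether they breed true.
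- Run BOX-PCR on three colonies of each form, and sequence 16S and recA from one of each, as 16S alone won't separate close bradyrhizobia. Use colonies grown after dispersal, since mixed colonies could match misleadingly.

Different fingerprints or sequences, with each form now breeding true, mean a mixture. Keep them as separate isolates and repeat any earlier measurements.

Matching fingerprints and sequences, with dispersed cells still giving rise to both forms, point to switching. Record it as a trait, note the proportions, and work from the freezer with as few passages as possible.

If cells still cling together, repeat the dilutions on a medium with arabinose or gluconate in place of mannitol, which often gives less slime. If the results stay ambiguous, sequence both genomes.

Either way, inoculate each form separately onto lupin, with uninoculated controls, and check nodule colour, shoot growth and which forms come back out at four to six weeks. A line that doesn't nodulate may be a passenger. Even variants of one strain can differ in fixation, so make your working stock from the better performer.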